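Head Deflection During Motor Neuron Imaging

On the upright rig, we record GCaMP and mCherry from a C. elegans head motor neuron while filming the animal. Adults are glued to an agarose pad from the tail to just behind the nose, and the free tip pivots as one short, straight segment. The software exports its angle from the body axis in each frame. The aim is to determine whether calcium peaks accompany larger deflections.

Bending totals can mislead in crawling worms, where many segment angles mix a travelling wave with turning and the two amplitudes offset each other. That calls for separating the first two eigenworms, or principal components of posture, from the remainder. Here the body is glued and only one angle varies. There are no whole-body modes to cancel, so analyze that angle directly.

1. Subtract the straight-ahead angle and take the absolute value. This gives deflection size, which is the quantity of interest.
2. Find peaks in the GCaMP-to-mCherry ratio, because the ratio reduces brightness changes caused by movement.
3. Average deflection around those peaks and compare it with the preceding baseline. Choose windows that match the transients so that brief responses are not diluted.
4. Plot the signed angle too, since the cell may favor dorsal or ventral bends.
5. Summarize by animal and compare with time-shifted traces, because neighboring frames are not independent.
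6. Report the estimate and its uncertainty as they stand. A flat curve means that no change in deflection was detected.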